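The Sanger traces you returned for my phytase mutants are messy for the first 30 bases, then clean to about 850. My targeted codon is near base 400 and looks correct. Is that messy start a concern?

No, that is normal. The first 20 to 50 bases of a Sanger read are usually messy because the shortest fragments resolve poorly, and clean sequence to 850 is a good run. Base 400 is in the most reliable part, so if your codon shows single, well separated peaks, you can trust it.

Trim both ends and align the rest against the parent to check for stray PCR mutations. Most phytase genes are longer than one read, so cover the remainder with a reverse or internal primer for any mutant you plan to characterize. If the messy start overlaps coding sequence you need to verify, use a primer that binds 50 to 100 bases upstream of it.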